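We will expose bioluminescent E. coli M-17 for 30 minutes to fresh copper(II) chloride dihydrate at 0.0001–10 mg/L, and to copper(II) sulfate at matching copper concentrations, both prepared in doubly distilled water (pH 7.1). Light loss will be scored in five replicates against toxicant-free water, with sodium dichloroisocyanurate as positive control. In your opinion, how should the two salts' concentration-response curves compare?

Let's picture a cell arriving in one of these solutions. Within minutes copper binds its envelope, and over the half hour it damages membranes, respiration and sensitive enzymes. The supply of reduced flavin and energy to the light reaction falls, and the cell dims. Dilute water is itself a mild stress, but the control cells experience that for the same time.

Could the cell be responding to acid instead? The water is unbuffered, and copper hydrolysis releases protons. Our top dose, 10 mg/L of the dihydrate, is about 59 µM, or 3.7 mg/L copper. We can estimate that this lowers the pH to roughly 6, with progressively smaller shifts at lower doses. E. coli holds its internal pH well under those conditions, and we would probably need to approach pH 5 or below for acidity to rival the copper effect. Both salts also shift the pH almost identically, so this could hardly separate their curves. A pH reading at the top dose would document it.

Does the cell notice which anion came along? At most it meets about 120 µM chloride or 60 µM sulfate, both harmless. Chloride complexes a negligible share of the copper at that level, and sulfate pairs with roughly 1%. We would need a substantial difference in free copper to move a curve visibly. Any copper lost to vessel walls, cells or hydroxide species should be lost equally from both series.

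So we expect the two curves to overlap within experimental scatter when plotted against copper concentration. Both should show little effect at the lowest doses and increasing light loss to strong inhibition at the highest, with essentially the same EC50 and slope. We should report that EC50 as copper, since plotting by salt mass would introduce an artificial offset, about 1.46-fold if the sulfate is the pentahydrate.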